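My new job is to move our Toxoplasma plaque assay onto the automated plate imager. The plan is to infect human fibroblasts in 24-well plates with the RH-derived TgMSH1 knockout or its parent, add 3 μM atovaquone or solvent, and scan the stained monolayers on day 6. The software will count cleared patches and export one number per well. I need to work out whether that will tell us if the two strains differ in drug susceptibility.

Most people would book the day-6 scan and then tune the detection threshold. No threshold will help, because neither strain has formed plaques in this drug by then. The imager would report two zeros for strains that differ severalfold.

The fixation date is what I need to change. I'll leave the drug on, inspect spare wells at high magnification on day 6 for healthy vacuoles, and fix all treated wells together around day 12. Solvent wells get their own plate, fixed while countable, and I'll record both dates. After methanol and crystal violet, survival is 100 × drug plaques / solvent plaques. I expect about two-thirds for the knockout and one-sixth for the parent.

Slow replication is the likeliest source of late plaques, though the parasites could be resting until the drug decays. I'll compare a single dose, regular fresh drug, and refeeding with equally aged drug medium. If plaques persist with fresh drug, I'll describe growth under treatment. If they appear only without it, I'll describe regrowth after decay. Either way, I'm booking the treated plates for day 12.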